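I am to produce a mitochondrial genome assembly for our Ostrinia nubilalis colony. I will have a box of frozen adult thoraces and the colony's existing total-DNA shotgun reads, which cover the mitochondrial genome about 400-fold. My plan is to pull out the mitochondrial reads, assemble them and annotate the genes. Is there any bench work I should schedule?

A snap verdict that I need an enriched library would cost a sequencing run for nothing. Choosing the right pellet matters when new mitochondrial reads are needed: in this moth's cleared thorax homogenate, the 6,000 × g pellet is heavy with nuclear DNA, and the library should come from its supernatant spun at 13,000 × g. Here I already have 400-fold coverage, which is ample however small a percentage of the reads it represents. The thoraces can stay frozen, and I'll assemble from the reads on disk.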